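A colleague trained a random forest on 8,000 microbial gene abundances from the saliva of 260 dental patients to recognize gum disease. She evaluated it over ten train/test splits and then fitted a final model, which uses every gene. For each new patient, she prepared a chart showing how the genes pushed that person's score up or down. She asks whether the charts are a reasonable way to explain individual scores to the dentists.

Her charts display SHAP values, which suit this purpose, and she should proceed.

The choice of importance metric becomes a concern when genes must clear a cutoff in every split to enter a shortlist. A single miss then removes a gene, and SHAP can leave fewer survivors than Gini importance averaged over many forests. Findings on that difference are mixed, so anyone building such a list should test both on shared splits.

Here the final model uses every gene, and the splits served only to estimate performance. Nothing is intersected or pruned. Gini importance also describes the forest as a whole, so it could not explain one patient's score.

She should finish with the ordinary checks. For each patient, the baseline plus the summed SHAP values should equal the model's output. Any background samples should come from the training data, and held-out performance should be good enough to make the scores worth explaining. The caption should say that correlated genes can share credit and that the contributions describe the model's behavior without establishing what causes gum disease.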